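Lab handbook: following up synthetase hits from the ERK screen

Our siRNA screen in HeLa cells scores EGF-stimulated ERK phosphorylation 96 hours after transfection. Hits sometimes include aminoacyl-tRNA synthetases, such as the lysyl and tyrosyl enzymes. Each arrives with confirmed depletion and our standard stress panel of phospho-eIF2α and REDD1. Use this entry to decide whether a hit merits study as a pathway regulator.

1. Measure acid-precipitable [³⁵S]methionine/cysteine incorporation per cell at 96 hours for every hit. A normal stress panel can conceal the loss of most protein synthesis, and depletion depth does not predict it.
2. Calculate (knockdown − background)/(non-targeting − background). Use cycloheximide-blocked wells as background to remove counts unrelated to translation.
3. Bracket any deficit with cycloheximide for 96 hours, replacing drug and medium daily, because both severity and duration matter.
4. Repeat with lactimidomycin to guard against drug-specific effects.
5. Compare phospho/total ERK. If the inhibitors reproduce the hit, reduced translation may suffice to explain it.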